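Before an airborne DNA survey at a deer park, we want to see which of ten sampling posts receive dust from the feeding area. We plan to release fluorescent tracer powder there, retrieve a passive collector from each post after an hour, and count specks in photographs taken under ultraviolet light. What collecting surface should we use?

Best answer: Adhesive is the natural choice, and with any trapping layer it is sensible to ask whether it could disturb the measurement that follows. In DNA work it may: plate seals give non-specific PCR bands, and paraffin gauze finds fewer vertebrates than dry cotton extracted with DNeasy Blood & Tissue.

The suspected interference requires the catch to pass through extraction and PCR. Your specks will be photographed where they land, so all the adhesive has to do is keep them there.

Use ordinary sticky cards with a dark, non-fluorescent backing. Cut them to one size, mount them at the same height and angle, box them separately on retrieval, and compare specks per square centimetre.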